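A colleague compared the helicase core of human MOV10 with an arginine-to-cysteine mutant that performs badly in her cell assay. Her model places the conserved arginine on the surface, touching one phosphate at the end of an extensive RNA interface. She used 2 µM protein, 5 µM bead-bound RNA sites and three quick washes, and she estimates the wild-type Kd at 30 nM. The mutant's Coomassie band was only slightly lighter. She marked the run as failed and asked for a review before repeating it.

The usual approach predicts the band from conservation and phenotype, which overlooks both the intact contacts and the reagent concentrations. Her gel is reasonable for a folded protein missing one peripheral contact. A buried or base-specific contact would be another matter.

She should first calculate occupancy, [S − sqrt(S² − 4PR)]/(2P), where P and R are total protein and sites, and S adds P, R and Kd. Her conditions give 99% for wild type and 91% for a tenfold weaker mutant.

Washing then retains exp(−koff × t), with koff the dissociation rate and t the elapsed time, if nothing rebinds. Should wild type keep 80%, a mutant leaving twice as fast keeps 64%, which is still a strong band.

I recommend keeping the run, normalizing to input and concluding only that binding persists. Other groups have had mixed results with such mutants, so she should check this reading by measuring binding kinetics with biolayer interferometry. She should also examine partner binding and include a serine substitution to control for disulfides.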